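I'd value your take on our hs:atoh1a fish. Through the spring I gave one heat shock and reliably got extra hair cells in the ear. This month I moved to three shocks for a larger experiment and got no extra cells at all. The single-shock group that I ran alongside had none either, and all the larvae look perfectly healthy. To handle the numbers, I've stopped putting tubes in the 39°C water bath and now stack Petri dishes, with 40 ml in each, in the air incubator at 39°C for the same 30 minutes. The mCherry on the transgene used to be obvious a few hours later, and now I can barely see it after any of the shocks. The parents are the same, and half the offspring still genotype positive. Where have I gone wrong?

Almost certainly, the larvae are no longer getting hot enough. A tube in a water bath reaches temperature within minutes, but air transfers heat slowly, and stacked dishes holding 40 ml each will probably still be several degrees short after 30 minutes. The faint mCherry shows that the transgene is barely being induced, and the failure of your single-shock group means the three-shock schedule can't explain this result.

Here is how I'd get it working again:

1. Confirm it without fish. Put a probe in the middle dish of a dummy stack, starting at your rearing temperature, and read it after 30 minutes in the incubator.
2. Go back to the water bath and scale up with 50 ml tubes, each holding about 30 to 50 larvae. Draw off most of the medium, add 20 to 30 ml prewarmed to 39°C, and immerse to above the liquid line for 30 minutes. For larger numbers, mesh baskets or cell strainers let you move whole groups into prewarmed medium at once.
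3. Check the temperature in a spare tube, and return the larvae promptly to 28.5°C afterwards so that every group gets the same dose.
4. Pilot it on one clutch, at the same age as in spring, comparing your original method, the scaled-up version and an unshocked group. Look for bright mCherry three to four hours later before committing to hair cell counts.

Include a small three-shock group in that pilot, with shocked non-transgenic siblings as controls. Your larvae haven't yet had three real shocks, so their good health so far doesn't tell you that they'll tolerate them. If they struggle, space the shocks further apart or drop to 38°C. Repeatedly inducing a factor that normally acts briefly can also erase the response that one pulse gives. That may not apply to atoh1a, so compare hair cell counts after one and three shocks, starting and scoring at matched ages, and keep to one unless three do better.

Only if the original method also gives faint mCherry, with the bath temperature verified, would I suspect transgene silencing, which genotyping won't reveal. In that case, test clutches from individual carriers and keep the parents whose offspring induce most strongly.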